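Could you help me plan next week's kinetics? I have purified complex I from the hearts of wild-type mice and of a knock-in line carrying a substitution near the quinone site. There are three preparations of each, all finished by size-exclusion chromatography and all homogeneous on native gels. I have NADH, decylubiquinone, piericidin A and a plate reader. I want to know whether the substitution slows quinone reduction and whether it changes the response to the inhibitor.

Most people would begin by following NADH oxidation with decylubiquinone, with and without piericidin, and that is what I recommend here.

That assay misleads when the source organism has an alternative NADH dehydrogenase, NDH2. In yeasts such as Yarrowia, this piericidin-insensitive enzyme can accompany complex I through purification and make a dead variant appear active and resistant. Such work calls for deamino-NADH, which NDH2 essentially cannot use. Your enzyme comes from mice, and mammals lack NDH2, so you have no reason to change donors.

1. Measure the protein concentration of all six preparations and compare their subunit patterns by SDS-PAGE.
2. Make up 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and warm it to 32 °C.
3. Add enzyme at 0.5 µg/mL and decylubiquinone at 200 µM. Give half the wells 1 µM piericidin A and the rest the same volume of solvent. Include blanks without enzyme.
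4. Start the reaction with 200 µM NADH and record A340 minus A380. Fit the linear stretch after any initial lag.
5. Divide the absolute slope per minute by the product of 4.81 mM⁻¹ cm⁻¹, the path length in cm and the enzyme concentration in mg/mL. This gives µmol/min/mg.
6. Compare the genotypes, treating each independent preparation as one replicate.

Use inhibited wild type to define background. A knock-in rate that sits at this level and does not respond to piericidin means no detectable activity, and it should not be scaled up for enzyme content. If the knock-in stays clearly above background with inhibitor present, take possible resistance seriously and titrate piericidin against both genotypes.

A lower rate would show that the substitution impairs the enzyme. To claim that the residue takes part in catalysis, you would also need spectroscopic or structural evidence, because an assembled complex can still lack a functional N2 cluster.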